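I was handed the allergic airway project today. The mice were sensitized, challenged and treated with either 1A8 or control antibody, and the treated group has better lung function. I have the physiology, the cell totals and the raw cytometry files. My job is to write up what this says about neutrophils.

Before anything else, I need absolute eosinophil counts in both groups, gated without Ly6G so that I keep the susceptible cells. Allergic lungs can hold many Ly6G-bearing eosinophils, and 1A8 may have taken them along with the neutrophils.

If their numbers held, I can argue for neutrophils. If they dropped, I'll request anti-CCR3 and its isotype, checking for equal or deeper eosinophil depletion with neutrophils untouched. No improvement there would favor neutrophils, while improvement would leave their role open. Until I know, my draft will say only that anti-Ly6G improved lung function.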